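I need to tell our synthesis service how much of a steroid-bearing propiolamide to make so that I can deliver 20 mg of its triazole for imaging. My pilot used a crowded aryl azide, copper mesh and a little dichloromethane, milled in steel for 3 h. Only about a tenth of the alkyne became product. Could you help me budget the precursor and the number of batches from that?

Hold the order, because that pilot could make you request several times too much. Repeat it with one equivalent of sodium ascorbate, which can help although the copper is already metal, and extend milling to 8 h. Follow both this and an ascorbate-free control by quantitative NMR at 3, 6 and 8 h, since support for the benefit is limited. Once conversion levels off, isolate the product. Divide your target moles by that fractional yield to get the alkyne required, then by the pilot's alkyne charge to count batches.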